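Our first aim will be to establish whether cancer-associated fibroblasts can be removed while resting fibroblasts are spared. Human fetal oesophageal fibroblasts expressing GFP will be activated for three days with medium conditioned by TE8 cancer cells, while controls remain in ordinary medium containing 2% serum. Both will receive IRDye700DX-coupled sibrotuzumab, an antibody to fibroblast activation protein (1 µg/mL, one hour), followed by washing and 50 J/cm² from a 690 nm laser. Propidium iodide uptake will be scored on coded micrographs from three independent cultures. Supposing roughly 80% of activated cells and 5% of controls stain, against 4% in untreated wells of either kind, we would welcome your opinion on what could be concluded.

Fetal fibroblasts grown on plastic can express fibroblast activation protein without any tumour signal, so the controls may not be fully resting. This would matter if they bound enough conjugate to be killed, but it would narrow the difference between groups, and 5% staining against a 4% background shows essentially no added death. Whatever their basal expression, it does not compromise this comparison.

The other simple explanations also fit poorly. Conditioned medium is not itself killing cells, since untreated activated wells remain at 4%. General laser heating or residual free conjugate should have harmed the identically treated controls too. A difference of roughly 75 percentage points, scored blind and reproduced in three cultures, is far beyond plausible counting error.

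The applicants could conclude that, at this dose in culture, the treatment kills most TE8-activated fibroblasts while sparing their unactivated counterparts, consistent with targeting through fibroblast activation protein. That would meet the first aim and justify moving on to mixed cultures and tumour models.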